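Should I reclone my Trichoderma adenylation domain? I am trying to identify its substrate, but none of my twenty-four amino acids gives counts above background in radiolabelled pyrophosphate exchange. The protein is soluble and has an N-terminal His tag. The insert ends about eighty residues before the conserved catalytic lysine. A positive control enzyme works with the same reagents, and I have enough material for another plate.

Exchange counts appear when a domain forms an adenylate and then converts it back into ATP. An intact domain can be silent because that return step barely occurs, which would warrant a forward-only rescreen by hydroxylamine trapping before recloning. Your insert, however, stops short of the catalytic lysine and omits much of the small subdomain needed to form the adenylate at all. There would be essentially nothing to trap. So yes, reclone. Extend the construct through the end of the domain, beyond that lysine, and repeat your usual exchange screen.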